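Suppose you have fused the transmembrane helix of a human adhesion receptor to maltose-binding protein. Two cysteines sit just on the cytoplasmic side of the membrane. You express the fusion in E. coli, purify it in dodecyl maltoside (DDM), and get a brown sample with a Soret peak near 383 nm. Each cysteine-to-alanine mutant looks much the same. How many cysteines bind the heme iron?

You will be tempted to say one, with either cysteine able to stand in. But all three samples share a detergent, and detergent can remove a ligand while the heme stays bound. Your wild type may already have lost what the mutations were meant to take away.

So split your membranes. Solubilize half in fresh 1% Triton X-100 and half in 2% DDM for an hour at 4°C. Clarify, then purify on amylose in 0.1% Triton or 0.2% DDM. Blank against each elution buffer. Yes, Triton obscures 280 nm, but you can assay protein separately.

Now compare shapes. Peaks near 370 and 450 nm suggest two thiolates. A lone peak at 370–385 nm suggests one, or free hemin. If only one detergent preserves the split band, repeat the wild type and mutants side by side in it, and report both conditions. Check heme coelution by gel filtration, and confirm thiolate ligation by electron paramagnetic resonance.

Evidence for this effect is thin, so Triton is only your starting point. Neither spectrum establishes what happens in a native membrane.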